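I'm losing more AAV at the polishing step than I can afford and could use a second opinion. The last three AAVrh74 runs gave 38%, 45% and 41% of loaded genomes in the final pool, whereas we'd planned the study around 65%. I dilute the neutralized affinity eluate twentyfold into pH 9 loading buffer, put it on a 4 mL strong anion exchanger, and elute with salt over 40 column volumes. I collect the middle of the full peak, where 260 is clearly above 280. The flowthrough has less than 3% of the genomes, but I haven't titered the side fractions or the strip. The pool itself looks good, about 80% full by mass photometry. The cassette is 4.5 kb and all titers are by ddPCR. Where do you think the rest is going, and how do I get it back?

Most is probably in the peak flanks you're discarding. Titer these by ddPCR, or save them next run:

1. Check the side fractions first. If they hold it, widen the pool, starting on the side away from the empties, and check trial pools by mass photometry. Rerun the overlap if purity drops too far. Test transduction before adding a late shoulder, which in AAV8 can contain less potent full capsids, though rh74 may differ. If it's weaker, try up to 10 mM MgCl2 in the gradient buffers to resolve it.
2. Genomes in the strip suggest aggregation or tight binding. Shorten the time at pH 9 and low salt by diluting just before loading, and try 2 mM MgCl2.
3. Compare the diluted load with the affinity eluate. A shortfall suggests adsorption, so include 0.001 to 0.01% poloxamer 188 throughout.

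Reaching 65% may cost some purity. If 80% full is essential, plan on about 1.6 times the starting material until recovery improves.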